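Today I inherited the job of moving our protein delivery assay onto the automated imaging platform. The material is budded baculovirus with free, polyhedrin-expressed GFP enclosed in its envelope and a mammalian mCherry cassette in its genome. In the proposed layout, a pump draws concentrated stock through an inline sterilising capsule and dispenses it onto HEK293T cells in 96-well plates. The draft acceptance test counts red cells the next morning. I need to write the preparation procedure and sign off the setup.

The capsule is what worries me. Although it is built into a dispenser, it still filters concentrated virus. That can take away much of the protein delivery and leave titre almost intact, perhaps by shearing the envelopes. Counting red cells could approve a system that fails at its real job.

I will remove the capsule, use sterile tubing and filter upstream. My procedure will be to clarify at 4,000 × g for 10 minutes and send the dilute supernatant through 0.45 µm PVDF, which preserves useful delivery even if it is not lossless. Everything afterwards stays aseptic. I will pellet at 80,000 × g for 90 minutes, gently resuspend in 1 mL of ice-cold sterile PBS, pH 7.4, per 35 mL harvested, and aliquot. Any existing concentrate also stays unfiltered.

Since I cannot promise sterility, I will culture each lot and remake contaminated ones. Aliquots get up to two weeks at 4 °C, or go to −80 °C with 5% glycerol and have their delivery retested on thawing. A 20–60% sucrose gradient will tell me whether GFP travels with the virions.

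The acceptance test needs two readings. I will spin serial dilutions onto cells at 600 × g for 30 minutes, then measure cellular green at 4–8 hours and red at 24 hours, checking the imager against flow cytometry. Transducing units per mL are one tenth of the cell count divided by the stock volume, in mL, that makes 10% of cells red.

I also have no evidence that pumping is harmless. I will divide one stock between the dispenser and a hand pipette, and compare at equal, non-saturating units per cell. Weaker green with matching red would mean lost cargo. Reservoir fluorescence would miss that, since it includes released GFP.

If the platform manager insists on the capsule, I will test it the same way, because I have no safe pore size or standard correction to rely on.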